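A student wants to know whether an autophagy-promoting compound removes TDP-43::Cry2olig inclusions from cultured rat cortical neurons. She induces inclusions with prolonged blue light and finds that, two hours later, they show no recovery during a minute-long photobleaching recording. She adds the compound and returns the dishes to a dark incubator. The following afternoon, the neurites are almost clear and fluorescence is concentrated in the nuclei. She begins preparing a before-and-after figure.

**1. Her evidence of stability ends at two hours, but her endpoint follows a night in darkness. Why does that matter?**

The inclusions may have vanished unaided. In nematode neurons, such inclusions can lack bleaching recovery at six hours, dissolve around twelve, and eventually give way to mainly nuclear fluorescence. Loss that slow amounts to a fraction of a percent during her recording.

**2. What should she measure before crediting the compound?**

She needs their untreated lifetime, since laboratories disagree and worm timing may not transfer to rat cells. She should image vehicle-treated dishes 0, 1, 6, 12, 16 and 24 hours after illumination, alongside Cry2olig-only cultures. Separate dishes prevent reactivation by imaging light. With N and D as mean counts per fixed neurite length in lit and matched unlit cultures, the fraction left is R(t) = [N(t) − D(t)] / [N(0) − D(0)].

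**3. When should she test for clearance?**

She should compare compound and vehicle at the same time, while vehicle R is still near one. She should also confirm that cleared neurons are intact.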